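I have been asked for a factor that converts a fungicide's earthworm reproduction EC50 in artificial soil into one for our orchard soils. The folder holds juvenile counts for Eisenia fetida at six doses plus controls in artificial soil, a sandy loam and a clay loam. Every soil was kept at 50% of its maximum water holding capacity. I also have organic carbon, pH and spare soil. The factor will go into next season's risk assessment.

Before dividing EC50s, I need to know whether the worms had equally available water. That depends on suction. The usual 40–60% of capacity suits artificial soil, but fine pores can hold a clayey soil near −1,600 hPa even at 60%, dry enough to halt cocoon production. My factor could have drought built into it.

I will look at the control counts, then measure retention curves on the spare soils, packed as tested. My target is the artificial soil's matric potential at 55% of capacity, which should be about −40 hPa, or pF 1.6. Reading each soil's volumetric water content there and multiplying by water density over dry bulk density gives the grams of water per gram of dry soil. I expect the orchard soils to need 65–80% of capacity.

If they were tested much drier, rescaling the counts will not repair the EC50s. I will request repeats at matched suction before supplying a factor. Differences may remain, probably through carbon and pH, so each soil may need its own.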